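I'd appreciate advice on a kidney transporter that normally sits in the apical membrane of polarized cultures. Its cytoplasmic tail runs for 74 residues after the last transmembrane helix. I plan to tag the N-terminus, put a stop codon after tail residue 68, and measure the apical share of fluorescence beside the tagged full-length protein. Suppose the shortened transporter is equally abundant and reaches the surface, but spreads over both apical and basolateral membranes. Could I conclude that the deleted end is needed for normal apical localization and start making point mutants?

Yes, that result would support your conclusion. Tail truncations can mislead when the cut is flush with the last transmembrane helix and takes away the basic residue beside it. In wild-type mouse rods, that loss keeps tailless rhodopsin from the outer segment even when its working targeting motif is attached.

Your stop codon leaves 68 native residues after the helix. Whatever flanks the membrane is still there, so the helix keeps its normal boundary. You are also moving no motif closer to the membrane or into a new junction. The cause of that problem is absent from your design.

Carry out the comparison as you describe it. Collect confocal stacks through the polarized monolayers, subtract background, and calculate apical signal divided by total signal for each construct. Similar abundance and surface delivery, together with loss of polarity, mean that the final six residues are needed for normal apical localization in these cells. Report that, and go on to substitute those six positions one at a time in the full-length transporter.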